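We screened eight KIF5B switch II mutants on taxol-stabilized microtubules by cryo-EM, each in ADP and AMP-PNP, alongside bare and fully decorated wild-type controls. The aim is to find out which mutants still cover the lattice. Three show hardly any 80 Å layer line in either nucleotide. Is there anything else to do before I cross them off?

**Best answer:** Keep them for now. That line depends on order as well as occupancy, so attached heads that wobble can seem absent. Make real-space averages without choosing segments by decoration, average axially, and scale to the tubulin wall. Integrate all the density in a wide band outside it, setting bare to zero and saturated wild type to one. Substantial density with a weak line means disordered binding. This scale still needs validation and can miss very mobile heads, so confirm by co-sedimentation in matching nucleotide and buffer, with and without microtubules.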